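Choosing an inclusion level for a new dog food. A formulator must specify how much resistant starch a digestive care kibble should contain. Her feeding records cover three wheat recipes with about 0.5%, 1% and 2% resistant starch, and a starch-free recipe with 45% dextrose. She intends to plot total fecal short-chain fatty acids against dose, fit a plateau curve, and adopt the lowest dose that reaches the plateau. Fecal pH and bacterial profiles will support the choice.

The fitted dose depends heavily on whether the zero point represents healthy dogs. A food that is nearly half dextrose can induce diarrhea, most likely because unabsorbed sugar holds water in the bowel. Fatty acids may then fall by more than half, while pH climbs and the microbiota shifts. A curve anchored there rises steeply and flattens, suggesting that the smallest dose delivers a full benefit even if it does nothing.

Before fitting, summarize stool consistency, fecal dry matter, food intake and weight change by recipe. Reports from different laboratories disagree, so tolerance must be verified in the records at hand. If the sugar recipe caused diarrhea, document that as the likely source of its values and fit only the tolerated recipes, using resistant starch assayed in the finished food. Converting acids to a dry basis does not repair the zero point.

The remaining line may be almost flat, since this fourfold range can leave total acids and bacteria much the same. In that case the data identify no optimum. The next trial needs wider doses and a digestible starch baseline, such as pregelatinized starch, whose tolerance should first be piloted.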